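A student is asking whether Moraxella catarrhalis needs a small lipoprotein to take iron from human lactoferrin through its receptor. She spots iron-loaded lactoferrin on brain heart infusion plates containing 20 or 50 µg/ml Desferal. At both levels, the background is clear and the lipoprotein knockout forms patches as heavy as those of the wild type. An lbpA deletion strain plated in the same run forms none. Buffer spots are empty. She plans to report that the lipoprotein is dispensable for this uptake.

**1. Under what circumstances would a healthy knockout patch be uninformative?**

It would be uninformative if cells lacking the receptor could also grow there. A chelator level that prevents a lawn can still allow feeding at a protein spot, probably because the protein releases some iron that other transporters collect. A gene essential to the receptor pathway would then look unnecessary. Neither empty buffer spots nor further purification excludes this. The remedy in that situation is to raise the chelator until a receptor-null strain fails while the wild type remains vigorous.

**2. Does that concern affect her conclusion?**

It does not. LbpA is the lactoferrin receptor, and the strain lacking it made no patch with the same protein, medium and Desferal levels. Other routes therefore supply too little iron to explain the growth she sees. Her knockout also matches the wild type at both levels, so there is no sign of a defect that appears only under stronger restriction. She can take the plates at face value, and she has no reason to add more chelator.

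**3. How should she finish the work?**

She should keep her conditions and quantify in the ordinary way. First, she dilutes log-phase cultures to an OD600 of 0.05, without starving them of iron, and spreads 100 µl per plate. Next, she places 5 µl of 50 mg/ml iron-loaded lactoferrin directly on the agar, retaining her control spots and the lbpA strain. After incubation, she resuspends each patch in 1 ml of buffered saline and reads its OD600. Finally, she compares knockout and wild type across five or six replicates.

If the readings agree with what she saw, she reports that receptor-mediated use of lactoferrin does not require the lipoprotein under these conditions. That statement covers this strain, medium and protein. A claim about transferrin would need its own plates and receptor mutant.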